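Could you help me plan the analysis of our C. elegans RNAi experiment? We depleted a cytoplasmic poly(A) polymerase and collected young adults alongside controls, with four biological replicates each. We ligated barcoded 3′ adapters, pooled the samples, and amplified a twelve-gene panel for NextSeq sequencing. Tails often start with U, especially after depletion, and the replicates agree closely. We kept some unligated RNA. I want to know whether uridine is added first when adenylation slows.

Make ribodepleted RNA-seq libraries from the unligated RNA of both groups before interpreting the uridine. Ligation-PCR amplicons can show U rivaling A at the first tail position when other preparations find little. Your replicates all share the workflow, so their agreement cannot exclude bias, and neither can reanalysis. Nor must bias cancel between groups. Preferential recovery of short tails is one possible cause, and your treatment may shorten tails.

1. Establish what the panel captures. An RT primer ending in several thymidines selects A-ended molecules, making counts of U-only and U-ended tails unreliable.

2. Demultiplex, merge pairs, and extract the bases between each UTR and adapter. Verify boundaries against the genome. For every gene and sample, divide U calls at each position by the tails that reach it.

3. Prepare the new libraries without adapter-anchored, gene-specific PCR, and score junction-spanning reads in the same way. A few dozen per gene and condition can separate about half from a few percent, but a modest treatment effect needs more. Direct RNA sequencing offers an unamplified view, although its homopolymer errors can resemble scattered U. Sanger clones check only sequencing and processing, since they share ligation and PCR.

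4. Set out counts for each method, gene and condition. Compare detection, frequency and placement of non-A bases separately, including whether the increase after depletion recurs.

5. Interpret the features that match. Where junction U is confirmed, look for U followed by A in the same read before suggesting which was added first. Elsewhere, including genes with too little coverage, report a possibly technical amplicon finding and draw no mechanism.

6. Test length changes on a gel with samples handled in parallel. Sequencing tends to underestimate length, but the direction can hold even when composition disagrees.

This problem has been examined in very few transcripts, and no correction factor exists. Your own comparison must establish whether it affects these worm messages.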